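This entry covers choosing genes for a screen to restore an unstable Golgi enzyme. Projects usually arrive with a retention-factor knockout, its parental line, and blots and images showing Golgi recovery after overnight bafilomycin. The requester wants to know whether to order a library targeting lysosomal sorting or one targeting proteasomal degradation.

1. Hold the order. Extended bafilomycin treatment can seemingly trap lysosome-bound proteins in the Golgi, steering you toward the wrong library.
2. Culture both lines without it, with or without 24 hours of E64d, leupeptin and pepstatin A. Unchecked digestion can remove the evidence.
3. Isolate lysosomes and verify purity, since Golgi carryover mimics delivery.
4. Blot for the enzyme and its breakdown products, which images may miss. Normalize to LAMP1 to correct for yield.
5. Favor lysosomal sorting genes if knockout fractions show excess enzyme with fragments or after inhibition. Otherwise keep both options, because negatives exclude neither route.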